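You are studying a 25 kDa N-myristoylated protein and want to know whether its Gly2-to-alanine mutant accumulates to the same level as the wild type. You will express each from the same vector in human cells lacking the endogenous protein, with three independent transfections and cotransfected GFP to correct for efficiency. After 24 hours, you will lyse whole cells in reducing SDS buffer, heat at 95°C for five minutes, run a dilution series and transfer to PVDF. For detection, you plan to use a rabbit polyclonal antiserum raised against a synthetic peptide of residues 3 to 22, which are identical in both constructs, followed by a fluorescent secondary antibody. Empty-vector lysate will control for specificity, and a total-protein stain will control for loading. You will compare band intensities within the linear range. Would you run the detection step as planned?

The mutant will lack myristate, because the fatty acid is attached to Gly2 after the initiator methionine is removed. That will probably shift the protein off membranes, but whole-cell lysis in hot SDS should recover both forms, so I am not worried about unequal extraction. GFP accounts for transfection efficiency, the total-protein stain covers loading, and there is no endogenous protein to add to either band.

Will the antiserum give the same signal per molecule for both forms? Residues 3 to 22 are identical in sequence, but in the wild type they begin immediately beside a glycine carrying a fourteen-carbon chain. The immunizing peptide had no such neighbour. Antibodies that recognize its first few residues could be obstructed by the lipid, and the lipid could also change how this short stretch lies against hydrophobic PVDF. Heating and reduction will not remove the difference, since myristate is held by a stable amide bond. A polyclonal serum may include antibodies to the far end of the peptide, but twenty residues offer few epitopes, and one can dominate the response.

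If the serum detected the wild type half as efficiently, equal amounts of protein would look like a twofold accumulation of the mutant. A mutant that really fell to half the wild-type level would look unchanged. Both dilution series could still be linear, the empty-vector lane would be blank, and all three transfections would agree. Nothing in the experiment would warn me, because the bias would follow exactly the variable I am testing.

I cannot say that this serum has such a bias, and it may work perfectly well. However, the mechanism is plausible, the error could be as large as the effect I am looking for, and avoiding it is fairly cheap. I would change the detection step and quantify with an antibody against a region far from the N terminus, confirming its specificity on the empty-vector lysate already planned. The rest of the experiment can stay as it is.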